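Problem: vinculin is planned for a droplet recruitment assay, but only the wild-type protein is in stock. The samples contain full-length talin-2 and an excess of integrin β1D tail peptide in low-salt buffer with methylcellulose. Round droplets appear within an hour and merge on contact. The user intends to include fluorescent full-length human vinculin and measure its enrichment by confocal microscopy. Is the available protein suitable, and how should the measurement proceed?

Yes, use the wild-type protein. Vinculin needs engineering when it must condense closed talin-2 without any other activator. In that setting, both of its head–tail contacts have to be disrupted by N773A/E775A together with K944Q/R945Q/K1061Q. Your samples contain excess β1D peptide, which opens talin and condenses it, and droplets made this way recruit unmodified vinculin. No cloning is called for.

Carry out the assay in the ordinary way.

1. Keep the talin and peptide concentrations that already give droplets. Include labelled wild-type vinculin in the protein premix, starting with a small amount that is still easy to image.
2. Dilute into your existing buffer. Work out how much salt the vinculin stock brings, and match it in all samples, because a change in salt can alter condensation.
3. Leave the samples for one hour at room temperature. Stagger their preparation so that each is imaged at the same age.
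4. Collect confocal images with fixed settings and no saturated pixels. Outline the droplets using transmitted light or a separate talin label, so that their selection does not depend on vinculin brightness.
5. Measure vinculin intensity in the centres of well-resolved droplets and in the nearby solution. Subtract the signal of a sample without fluorescent vinculin from both values, then divide the inside value by the outside value. A ratio above one indicates enrichment.
6. Run free dye or a labelled tag alone to check that the label is not responsible. If talin is fluorescent, check for bleed-through as well. A sample lacking peptide should have essentially no droplets.
7. Repeat with independently prepared mixtures. If you also measure recovery after photobleaching, keep the timing fixed, as exchange slows in older droplets.

Report the result as recruitment of wild-type vinculin to peptide-induced talin-2 condensates under your buffer conditions.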